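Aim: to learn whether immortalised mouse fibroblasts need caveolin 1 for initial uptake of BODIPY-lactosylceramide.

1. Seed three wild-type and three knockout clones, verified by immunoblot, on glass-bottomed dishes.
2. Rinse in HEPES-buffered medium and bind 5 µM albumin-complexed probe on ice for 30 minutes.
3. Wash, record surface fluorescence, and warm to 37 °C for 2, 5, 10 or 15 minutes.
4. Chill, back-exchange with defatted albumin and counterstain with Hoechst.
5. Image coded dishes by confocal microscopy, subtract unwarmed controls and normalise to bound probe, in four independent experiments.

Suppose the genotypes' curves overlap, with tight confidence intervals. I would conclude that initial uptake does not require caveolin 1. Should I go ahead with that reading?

Overlapping curves are only informative if the remaining fluorescence represents internalised lipid, so I will start there. Probe left on the surface could mask a difference, but defatted albumin removes accessible probe, and the unwarmed controls account for what resists extraction or enters on ice. Normalising to bound probe covers differences in loading between genotypes.

Could the lipid get inside without endocytosis? Its large, polar sugar headgroup makes spontaneous flipping across the membrane slow. Breakdown to fluorescent ceramide could allow other routes, but that mainly follows delivery to degradative compartments and is unlikely to dominate the first few minutes.

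Some internalised probe will recycle to the surface and be stripped away, so later points measure net accumulation. However, the two- and five-minute samples limit the opportunity for this, and hiding an entry defect would require a matching change in recycling across the whole curve. BODIPY also shifts towards red emission when concentrated, which can distort green intensity in endosomes. Again, that would have to cancel a real difference at every time point as the probe accumulates, which seems unlikely.

The knockout cells might use another endocytic route, or might have adapted during culture. That would matter for a claim that caveolae normally carry none of this lipid. It does not defeat the stated conclusion, because normal uptake by any route without caveolin 1 shows that the protein is dispensable in these cells. Three verified clones per genotype make a clonal accident an unconvincing explanation, and tight intervals limit how large a missed defect could be.

I would go ahead with the reading as planned. Given clear uptake above the unwarmed controls, I am fairly confident that initial uptake of this probe does not require caveolin 1 in these fibroblasts under these conditions, and the risk of a substantial hidden requirement seems low.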